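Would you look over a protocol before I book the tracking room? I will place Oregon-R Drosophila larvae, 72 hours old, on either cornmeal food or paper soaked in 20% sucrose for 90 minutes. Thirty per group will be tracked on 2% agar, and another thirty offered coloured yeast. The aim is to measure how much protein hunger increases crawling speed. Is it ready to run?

Your groups differ in more than the ingredient that you mean to study. Whenever that happens, the contrast includes every consequence of the swap, and confirming one consequence does not exclude the others. Here the yeast assay confirms a protein appetite, but the strong sugar probably dries the larvae too, so you would overestimate what protein contributes to speed.

Expect these larvae to drink about twice as much as fed ones, and to regain ordinary crawling on water alone. Speed and appetite must each be tested by giving something back.

Before running, add a group that gets 15 minutes on plain water after the sucrose, and track it alongside fed larvae and larvae remaining on sugar. Keep rinses short and identical, since soaking could erase the effect. Record drinking, and check that yeast intake stays normal on complete food containing 20% sucrose.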